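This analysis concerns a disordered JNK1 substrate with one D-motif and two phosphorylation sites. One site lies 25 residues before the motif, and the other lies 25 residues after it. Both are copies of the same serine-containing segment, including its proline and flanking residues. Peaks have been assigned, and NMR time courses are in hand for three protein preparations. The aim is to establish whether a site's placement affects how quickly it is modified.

We will attribute any rate difference to placement, as usual. That reading misleads when sites also differ in acceptor or flanks, which largely set the order downstream of JNK1's D-motif. Here the segments are identical, so no exchange constructs are needed. We will fit p(t) = 1 − exp(−kt) and compare rates, using initial slopes if a site remains far from completion. We expect the upstream copy to be much slower. Because findings vary among laboratories and may not generalise, the analyst should verify that direction in each preparation.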